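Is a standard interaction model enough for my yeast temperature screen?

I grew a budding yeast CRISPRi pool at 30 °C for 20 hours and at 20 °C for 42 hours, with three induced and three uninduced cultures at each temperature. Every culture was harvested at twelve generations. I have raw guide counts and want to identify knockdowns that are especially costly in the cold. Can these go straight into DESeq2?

Yes. Extra correction becomes relevant when screens span different numbers of generations, because depletion may not grow proportionally, and dividing by generations can then manufacture hits. Your cultures all completed twelve, so that mismatch is absent, however different the hours were.

Remove guides with poor uninduced coverage, supply the raw counts and fit ~ temperature * induction, coding induction as yes or no. Test the interaction with an effect threshold, such as lfcThreshold=1 at adjusted P below 0.05. Set aside guides at the count floor at both temperatures, and verify leading candidates as individual strains.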